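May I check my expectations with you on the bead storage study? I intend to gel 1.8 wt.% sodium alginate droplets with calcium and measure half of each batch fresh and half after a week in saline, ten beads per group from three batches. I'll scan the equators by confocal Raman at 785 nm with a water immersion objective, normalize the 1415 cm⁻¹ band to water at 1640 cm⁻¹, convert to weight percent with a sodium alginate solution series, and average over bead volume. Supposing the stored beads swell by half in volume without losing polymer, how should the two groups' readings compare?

The alginate-to-water band ratio measures local polymer concentration. If a bead keeps its polymer while its volume rises by a factor of 1.5, its mean concentration falls to two-thirds. Water makes up roughly 97 to 99% of both groups, so the reference changes very little, and normalisation largely cancels losses of signal with depth.

The main concern is that calcium-bound alginate may scatter differently from the dissolved standards. A constant difference would bias both absolute values and cancel in their ratio. Only a change during storage matters for the comparison, and some is possible because sodium replaces part of the calcium, slightly shifting and reshaping the carboxylate band. However, the signal per unit mass would have to rise by 50% to hide the dilution. The same carboxylate groups remain present and largely hydrated, so a much smaller change is likely. Integrating over a window wide enough to include the shifted band further limits the error.

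Beads are also often richer in polymer near the surface, and storage can flatten that profile. A simple line average would overweight the centre, but the planned volume average handles this, provided that each position is weighted by its radius squared and the scan reaches that bead's own edge.

The stored beads should therefore read about two-thirds of the fresh value, a fall of roughly one-third. If the fresh beads read 1.8 wt.%, the stored ones should read about 1.2 wt.%. Droplets often shrink during gelation, so both values may be higher, for example 2.4 and 1.6 wt.%, with the same ratio. The lower reading reflects dilution by swelling, and concentration multiplied by bead volume should stay approximately constant.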